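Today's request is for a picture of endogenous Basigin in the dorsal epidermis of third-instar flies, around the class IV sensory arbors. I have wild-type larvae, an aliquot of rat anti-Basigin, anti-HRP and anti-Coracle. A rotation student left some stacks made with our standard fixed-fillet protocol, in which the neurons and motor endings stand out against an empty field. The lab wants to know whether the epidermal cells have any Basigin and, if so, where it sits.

Stacks like these arise when antibody meets tissue that has already been fixed, so they record only what it can still recognize. For this rat antibody, that includes Basigin in neurons and motor endings but can exclude the epidermal pool. Epitope masking is a possible explanation, though the cause is unknown. Either way, those bright endings cannot tell me that the empty field lacks protein.

What I chiefly need is to get the primary bound while the fillet is alive. Stripping off muscles has not been shown to help. I also need Tween-20, which the antibody is reported to require in place of Triton X-100, but a detergent change will not be enough.

At the bench, I will dissect and immediately cover each unfixed fillet with anti-Basigin at 1:100 in detergent-free saline. It gets 15 minutes at room temperature, followed by three washes in PBS lasting 3 minutes apiece. Then it goes directly into 4% paraformaldehyde for 18 minutes, gently shaken at room temperature. Next I will wash, permeabilize and block with 0.3% Tween-20, a sensible first guess at the concentration. Anti-HRP goes on at that point to mark dendrites, along with anti-Coracle for septate junctions and enclosed dendrite stretches. Secondaries, final washes and mounting finish the job, all free of Triton.

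I will carry fixed-first and no-primary fillets through the same session and keep the microscope settings constant. Any change of dilution will be judged on the epidermis. I expect cell outlines and some labeled dendrite segments that coincide with Coracle.

Before handing over a picture, I want to compare it with independent GFP traps, in case the antibody has clustered its target. Signal beside a dendrite could come from either cell, so epidermis-only expression of tagged Basigin, or epidermal knockdown, would help assign it. My legend will describe a qualitative view of accessible surface protein.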